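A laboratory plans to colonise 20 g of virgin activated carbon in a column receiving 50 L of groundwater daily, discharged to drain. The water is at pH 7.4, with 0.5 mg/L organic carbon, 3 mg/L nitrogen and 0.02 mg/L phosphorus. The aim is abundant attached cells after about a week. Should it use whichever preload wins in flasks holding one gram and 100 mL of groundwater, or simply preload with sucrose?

The first option tests performance in a small bath that is never renewed. When a bath lacks enough of some supporting ingredient, a capable system can appear unresponsive. Isolated mouse muscle, for example, shows no detectable rise in protein synthesis when stretched in simple glucose and amino acid buffer, yet responds in complete medium, possibly because it is better nourished.

Each flask here contains just 0.002 mg phosphorus. Sucrose would probably fail for want of minerals, and a complete broth such as LB would win, sending the weaker preload into the column.

The relevant quantity is everything that the water delivers over the run. Eight days bring 20 L per gram, carrying 60 mg nitrogen and 0.4 mg phosphorus. That covers the roughly 1.2 and 0.26 mg needed for 10 mg of substrate carbon. Strongly adsorbed sucrose can then give about five times as much biofilm as LB, although that figure rests on one groundwater. Shake the 20 g in a litre of sterile 0.48 g/L sucrose for 24 hours, rinse and pack. Sample near day eight, when the temporary peak is expected.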